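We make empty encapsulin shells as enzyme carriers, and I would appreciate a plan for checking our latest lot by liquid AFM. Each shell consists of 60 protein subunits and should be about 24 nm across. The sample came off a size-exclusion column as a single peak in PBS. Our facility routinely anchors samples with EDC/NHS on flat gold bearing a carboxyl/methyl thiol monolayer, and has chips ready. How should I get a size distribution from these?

Use the facility's chips. That surface is a concern for exosomes and other membrane-bound particles, which can be pulled flat and may rupture or bind selectively. Their calculated sizes then come out too small even after a volume correction, and I would start them on poly-L-lysine/glutaraldehyde mica. Your shells are rigid protein assemblies without a lipid membrane, so their height should be much less sensitive to the support. The routine procedure is appropriate.

1. Activate a chip with freshly prepared EDC/NHS according to the facility's protocol. Rinse it and proceed promptly, because the active esters hydrolyze in water.
2. Cover it with shells in PBS for about 30 minutes. Keep Tris, glycine and other free amines out of this step, since they compete for the surface.
3. Rinse thoroughly with PBS and leave the chip submerged. If the particles turn out to be crowded, repeat with a more dilute sample.
4. Image the same day in tapping mode, using a sharp probe on a soft cantilever near 0.1 N/m. Use the lightest force that tracks reliably, and rescan one area to confirm that heights stay constant.
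5. Record several fields, and level each image with the particles excluded from the background fit.
6. Measure about 100 isolated particles from the local baseline to the summit. Tally obvious clusters separately.
7. Take height as the diameter, since the shells are nearly spherical. They will look wider than they are because of the probe, and a simple width correction is only dependable when particles are much taller than the tip radius.
8. Report the histogram, mean, standard deviation and particle count, together with the buffer and attachment chemistry.

A single population near 24 nm would support correct assembly. A distinct group of much lower objects would be a reason to look for incomplete shells or free subunits. You do not need to develop a different coating for this measurement.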